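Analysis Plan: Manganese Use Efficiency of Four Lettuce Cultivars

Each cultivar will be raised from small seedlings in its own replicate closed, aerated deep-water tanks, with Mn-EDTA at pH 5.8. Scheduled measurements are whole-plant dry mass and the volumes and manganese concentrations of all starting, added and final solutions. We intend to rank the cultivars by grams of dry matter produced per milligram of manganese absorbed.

The denominator is manganese absorbed, yet only solutions are scheduled for analysis. In lettuce grown this way, around half the manganese provided is found in neither plants nor remaining liquid. Dividing by solution loss would make efficiency look about half its real value, and could reorder the cultivars if the gap differs among them.

We will therefore add tissue analysis. A few whole plants per tank will be divided into young leaves, mature leaves, stems and roots, dried at 80 °C to constant mass, weighed, and assayed beside a reference material. Uptake will be dry mass times manganese concentration, totaled over those parts. Efficiency will be the same plants' dry mass divided by that total.

Solution loss, calculated as initial amount plus additions minus final amount, will be reported separately. Any excess over uptake scaled to the tank will be listed as unaccounted for.

For a tank without tissue results, solution loss gives only maximum uptake and hence minimum efficiency. We will report that bound unadjusted and leave the tank out of the ranking.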